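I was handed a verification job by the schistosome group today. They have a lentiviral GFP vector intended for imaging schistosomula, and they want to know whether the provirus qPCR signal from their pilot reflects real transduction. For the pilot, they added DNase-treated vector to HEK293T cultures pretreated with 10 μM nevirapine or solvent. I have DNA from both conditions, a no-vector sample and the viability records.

Can I trust the drug comparison? Antiretrovirals can leave provirus undiminished in intact schistosomula despite integration, and there I would need heated vector and junction sequences. But this DNA came from human cells, where nevirapine reaches reverse transcriptase and blocks it. The vector's eventual destination has no bearing on the pilot, so I will use the ordinary inhibitor control. I will check viability, normalize vector copies to a host gene, and compare drug with solvent. A large drop supports transduction. If there is none, I will investigate plasmid carryover and the drug stock.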